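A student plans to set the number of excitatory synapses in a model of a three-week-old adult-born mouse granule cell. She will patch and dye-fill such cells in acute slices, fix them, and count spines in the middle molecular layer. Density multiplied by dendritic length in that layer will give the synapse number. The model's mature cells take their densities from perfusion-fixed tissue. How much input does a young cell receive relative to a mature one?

Granule cells of this age that are patched, filled and fixed in slices show a little over half the spine density of perfusion-fixed, GFP-labeled cells.

**1. What would her plan do to the model?**

Expect the young cells to get nearly half their synapses removed relative to a perfused estimate. The model would then treat a preparation difference as immaturity.

**2. Would selecting the brightest fills protect her?**

No. Very bright fills can fall short too. Spines may retract or go uncounted.

**3. How should she obtain the number?**

She should match cells for age and layer, then count anti-GFP-stained spines at equal depth in perfused tissue, unpatched slice cells and neurobiotin-filled cells, scoring the fill channel as well. Dividing fill-channel density by perfused density gives her own conversion factor. Dividing her filled densities by that factor puts them on the perfused scale, ready to multiply by length. Until she has it, she should take both young and mature densities from perfused tissue.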